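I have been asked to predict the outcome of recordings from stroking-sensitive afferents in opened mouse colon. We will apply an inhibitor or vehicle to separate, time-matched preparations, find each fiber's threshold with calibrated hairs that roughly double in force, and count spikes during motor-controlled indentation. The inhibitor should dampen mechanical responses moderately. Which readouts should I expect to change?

Tissue deterioration is covered by the time-matched controls.

What bothers me is that one readout counts single events while the other sorts values into a few broad classes. Modest changes often stay inside a class, so the second readout leans toward reporting nothing.

Here a fiber's threshold could rise by half and still be assigned the same hair. I therefore expect lower spike counts, and would not be surprised by equal median thresholds even if the inhibitor raises them. We might then wrongly announce an action on gain alone.

I won't take equal medians as evidence that threshold is untouched. I'll ask for a steady, feedback-controlled force ramp, with the force at the first spike as threshold. Its advantage is only probable in skin and just a suspicion in colon, so we should try both methods on the same fibers, without pooling the values. I'll pilot a range and speed that suit this softer tissue, then hold rate and tip constant. If the hairs conceal a shift, the ramp's inhibitor-to-vehicle ratio and its confidence interval should reveal it.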